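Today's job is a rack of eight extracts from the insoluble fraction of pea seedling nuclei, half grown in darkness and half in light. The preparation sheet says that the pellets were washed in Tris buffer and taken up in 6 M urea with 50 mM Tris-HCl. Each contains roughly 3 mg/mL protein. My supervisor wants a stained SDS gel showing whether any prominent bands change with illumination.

My first question is whether this solvent interferes with SDS. I would expect trouble from guanidinium chloride, which is a salt whose cation precipitates dodecyl sulfate. With that solvent, I would adjust every tube to around 3 M and run at 80 V until there was both a deposit in the wells and dye in the stacking gel. I would then switch off, rinse the wells, and change the running buffer.

The sheet lists urea, however. Although it also unfolds proteins, it is uncharged and leaves SDS in solution. There will be no guanidinium deposit to rinse away and no heavy salt load to remove, so pausing would accomplish nothing.

I will prepare an ordinary gel, adding one part 5× Laemmli buffer to four parts extract. As usual with urea, I will let the samples denature at room temperature, since boiling encourages carbamylation. Then I will load 20 µg per lane beside a ladder, run without interruption, and stain with Coomassie. I will look for differences that recur across the seedling replicates.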